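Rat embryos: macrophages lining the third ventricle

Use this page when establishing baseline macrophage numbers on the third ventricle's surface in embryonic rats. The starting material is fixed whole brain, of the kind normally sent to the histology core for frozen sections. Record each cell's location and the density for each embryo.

1. Avoid cryosections, because surface cells can wash off or relocate even on slides.
2. Vibratome the unopened, agarose-embedded brain at about 500 µm to preserve an undisturbed interior.
3. Promptly add agarose over every slice, coverslip until firm, then uncover. This essential second embedding secures the cells that cutting exposed.
4. Immunostain inside the gel so that washes cannot easily dislodge them, and count away from cut surfaces.
5. Inspect for clumps, bald areas and stray cells on the glass, since the modest evidence from mice may not extend to rats or deep regions.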